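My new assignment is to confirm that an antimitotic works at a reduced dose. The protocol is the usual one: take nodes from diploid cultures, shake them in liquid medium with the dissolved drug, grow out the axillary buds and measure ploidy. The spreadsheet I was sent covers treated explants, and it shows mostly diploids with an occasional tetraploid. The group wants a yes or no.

I can't give either yet. Solvent and shaking alone can produce tetraploids and mixoploids, even from diploid axillary buds, and might explain a yield this low. How commonly that happens is uncertain, so I need our own baseline.

I'll rerun the treatment beside an equally large group handled identically without drug, aiming for at least 60 survivors each, and measure ploidy in one shoot per survivor. Then I'll subtract control yield from treated yield, with a confidence interval and Fisher's exact test. Until I see a clear excess, the drug's contribution remains unknown.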